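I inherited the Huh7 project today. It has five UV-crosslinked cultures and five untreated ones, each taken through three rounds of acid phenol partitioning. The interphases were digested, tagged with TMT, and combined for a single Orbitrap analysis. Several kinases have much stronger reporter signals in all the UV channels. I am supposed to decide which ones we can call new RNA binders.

These samples only met after extraction, which is too late. An interphase containing crosslinked complexes also collects more uncrosslinked protein, so my control channels understate background, however well they agree.

I need SILAC cultures, one irradiated (CL) and one not (nCL), combined equally before phenol touches them. Both then share the same carryover, and (CL − nCL)/(CL + nCL) gives the bound share of each recovered kinase.

I'll reserve material before trypsin and blot equal portions with and without RNase. Only kinases whose normal-size band strengthens with RNase get called binders. The others stay candidates.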